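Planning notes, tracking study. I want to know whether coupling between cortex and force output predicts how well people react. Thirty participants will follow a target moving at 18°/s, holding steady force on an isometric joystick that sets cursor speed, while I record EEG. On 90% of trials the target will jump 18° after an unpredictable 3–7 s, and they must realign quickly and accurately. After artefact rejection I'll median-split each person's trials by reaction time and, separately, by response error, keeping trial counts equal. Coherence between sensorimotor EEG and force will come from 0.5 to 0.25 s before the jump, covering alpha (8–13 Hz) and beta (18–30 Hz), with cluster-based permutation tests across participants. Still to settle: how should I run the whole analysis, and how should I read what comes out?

Let's start with the joystick, which also couples force to cursor speed. Could our split merely sort baseline force? Matching a constant target speed pins mean force, and coherence is amplitude-normalised, so an explanation would need sizeable differences in force fluctuations. That seems unlikely during steady tracking, and we can check by comparing pre-jump force, variability and tracking error.

Our filters could smear the response backwards, but cutting out the window before spectral analysis, and avoiding long acausal filters, prevents that. The 250 ms window gives roughly 4 Hz resolution before tapering, enough for broad alpha and beta bands.

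So we can proceed. We reject artefacts, keep jump trials, detrend and Hann-taper each segment, and pool spectra across each equal-sized half to calculate coherence, keeping its bias matched. We then transform the coherence magnitudes with the inverse hyperbolic tangent and permute condition labels within participants, clustering over electrodes and frequencies and correcting for the two splits.

Higher coherence before fast or accurate trials means coupling predicts better performance within individuals, while the reverse means it predicts worse performance. Similar baseline behaviour and spectral power strengthen that reading. Neither result establishes causation or precise cluster boundaries, and a null leaves small effects open.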